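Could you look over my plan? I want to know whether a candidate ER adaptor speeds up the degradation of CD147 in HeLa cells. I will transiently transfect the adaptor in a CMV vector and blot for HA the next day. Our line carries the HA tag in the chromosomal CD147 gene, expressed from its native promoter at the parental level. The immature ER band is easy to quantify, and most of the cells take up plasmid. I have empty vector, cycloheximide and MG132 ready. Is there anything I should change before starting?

Go ahead with the CMV adaptor and an ordinary chase against empty vector. Promoter choice becomes a worry when the substrate is itself strongly overexpressed, as from a transfected CMV plasmid. It can then bind its effector yet stay largely stable, probably because it swamps the cell's degradation machinery. Your CD147 comes from its own gene at its normal level, so you have no added substrate load to reduce and nothing to reclone.

1. Seed equal numbers of cells and transfect with adaptor or empty vector, using the same total DNA. Include a few adaptor doses, since very high levels can drive the loss of proteins that would normally be spared.

2. The next day, add cycloheximide and harvest at 0, 1, 2 and 4 hours. Move the time points earlier if the band disappears quickly.

3. Treat a parallel set with MG132 as well, giving the other wells matching solvent. Protection by MG132 would support proteasomal degradation.

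4. Blot for HA and the adaptor, and stain for total protein. Keep all signals within the linear range of detection.

5. Quantify immature and mature CD147 separately. The immature band can also fade through maturation, so check whether its loss is matched by a gain in the mature form. Older protein at the cell surface may change little even when new protein is being destroyed.

6. Correct each band for loading, then divide by the time-zero value for the same condition. If decay is roughly exponential, fit the natural logarithm of this fraction against time. The half-life is 0.693 divided by the magnitude of the slope.

7. Repeat with at least three independent transfections and compare adaptor with empty vector within each repeat.

Faster loss that MG132 blocks, and that maturation does not explain, supports your hypothesis. If the curves match and the adaptor was expressed, report that it had no detectable effect under these conditions.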